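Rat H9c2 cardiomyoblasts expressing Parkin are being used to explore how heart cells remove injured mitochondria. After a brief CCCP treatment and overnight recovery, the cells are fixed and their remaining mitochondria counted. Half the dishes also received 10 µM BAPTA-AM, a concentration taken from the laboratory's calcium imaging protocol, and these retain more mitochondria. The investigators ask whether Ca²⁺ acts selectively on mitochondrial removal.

The concentration came from an imaging protocol, so it was chosen for buffering, with no test of whether autophagy still works. Ten micromolar can halt general autophagic turnover, which would also raise these counts.

The necessary test follows from how LC3-II behaves. It is made at rate p and destroyed in lysosomes at rate d. Starting from L₀, its level after time t is approximately L₀ + (p − d)t, so one band cannot separate production from destruction. With bafilomycin A1 blocking destruction, and production assumed unchanged, the level becomes L₀ + pt. Subtracting the first expression from the second leaves d × t, the amount turned over.

Accordingly, blot paired dishes with and without 200 nM bafilomycin for about 2 h, normalize for loading, and subtract. Cover vehicle, 2.5, 5 and 10 µM BAPTA-AM, both with and without CCCP. Discard doses that shrink the difference, then recount mitochondria at a remaining dose, loaded identically. Only retention there supports selectivity. The RPE1 starting point of 5 µM is not established for H9c2 cells, so let these blots decide.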